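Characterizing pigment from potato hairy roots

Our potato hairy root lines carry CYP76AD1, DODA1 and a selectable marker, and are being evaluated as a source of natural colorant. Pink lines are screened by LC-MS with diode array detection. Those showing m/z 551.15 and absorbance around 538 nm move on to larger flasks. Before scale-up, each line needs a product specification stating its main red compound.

1. Leave the name open after screening. These roots rely on a native enzyme to attach glucose, and the screen reads the same for betanin (5-O-linked) and gomphrenin I (6-O-linked).
2. Stock standards of both. In Nicotiana benthamiana, the same two genes appear to yield chiefly gomphrenin I, probably through a host enzyme's preference. That evidence is sparse, and potato may behave differently.
3. Harvest roots at several ages, since composition may change. Include roots lacking the pigment genes to reveal background peaks.
4. Protect the pigment by extracting 50 mg of frozen, ground root on ice in 500 microliters of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid.
5. Establish separation of the standards, because retention time is the deciding evidence. Begin on C18 with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Run beetroot extract to place isobetanin too.
6. Co-inject root extract with each standard in turn. Specify a compound only if its retention matches and the peak grows without dividing, since a shoulder indicates a different substance.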